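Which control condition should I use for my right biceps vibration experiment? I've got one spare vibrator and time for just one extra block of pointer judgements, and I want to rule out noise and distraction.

Use sham vibration over a bony site on the same arm. I'd choose the ridge of the ulna about halfway down the right forearm, which gives similar noise and buzzing with little stimulation of the elbow muscles. Avoid the triceps and the left biceps, since either can alter the felt position of the right arm. The left biceps matters even with a pointer, probably because the brain compares the two arms' signals when the forearms are parallel.

1. Keep both vibrators strapped on throughout, and run only the spare during the control block.
2. Match the frequency, duration, elbow angles and number of trials to your biceps block, and check that the two sound about equally loud.
3. Try it briefly first and ask whether anything seems to move. If it does, shift the vibrator or loosen it slightly, because vibration can spread to nearby muscles.
4. Put the control before the biceps block for half your participants and after it for the rest.

Compare biceps and sham judgements directly. Clearly greater apparent extension with biceps vibration means that noise and distraction are unlikely to explain your effect.

If you can't find a site free of illusions in piloting, mount the running spare beside the arm, touching neither it nor the armrest. That still controls for noise, though not for the distraction of being touched.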